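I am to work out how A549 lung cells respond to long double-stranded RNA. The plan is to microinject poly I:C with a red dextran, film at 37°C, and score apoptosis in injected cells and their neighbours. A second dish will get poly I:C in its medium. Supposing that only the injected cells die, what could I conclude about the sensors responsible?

The second dish tests one pathway in undisturbed cells, and I would be applying its verdict to cells under strain. A gentle test can miss what a system does when pushed. Bonds tethering two membranes can look fixed when only thermal motion drives them, yet slide aside when a water blister pulls on them.

My gentle test is stimulation of endosomal TLR3 alone, and the missing strain is translation arrest by cytosolic PKR. I could end up giving the cytosol all the credit. Healthy neighbours would argue against leakage, but tell me nothing about endosomes inside an injected cell.

In HeLa cells, injection doesn't bypass endosomal sensing. Full, rapid killing needs endosomal acidification and TLR3's adaptor TRIF as well as PKR, whose action depletes the caspase-8 inhibitor cFLIP and makes the endosomal signal lethal. For A549, that is only a suspicion.

So I could say just that cytoplasmic delivery induces apoptosis. To go further, I'll inject wild-type, PKR knockout, TRIF knockout and double knockout cells, following them from 3 to 24 hours. I'll also pretreat with 20 µM chloroquine for six hours, staining stress granules to check that PKR still responds.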